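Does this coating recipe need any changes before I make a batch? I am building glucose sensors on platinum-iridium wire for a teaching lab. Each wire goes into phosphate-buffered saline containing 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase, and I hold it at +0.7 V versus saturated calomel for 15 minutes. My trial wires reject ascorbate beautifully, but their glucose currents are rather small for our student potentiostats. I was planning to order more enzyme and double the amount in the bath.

Raise the monomer to 300 mM, close to saturation, before you buy anything. The amount of active enzyme trapped can depend strongly on monomer concentration, and a bath as dilute as yours may give tens of times less glucose sensitivity. A generous enzyme-to-monomer ratio does not predict good loading. Your ascorbate result cannot reassure you either, because the film seals itself even when it holds hardly any working enzyme.

With concentrated monomer, you can probably cut the enzyme to 1 mg/mL without losing signal. Keep your potential and deposition time.

Reports from different labs disagree, even on the direction of the effect, so coat several wires with each recipe, old and new. Calibrate them toward glucose saturation and fit the current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is roughly Jmax/KM, and a much larger Jmax suggests that you have gained active enzyme. Then divide the current for 1 mM ascorbate by the current for 1 mM glucose, and give your students the recipe with the lowest ratio.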